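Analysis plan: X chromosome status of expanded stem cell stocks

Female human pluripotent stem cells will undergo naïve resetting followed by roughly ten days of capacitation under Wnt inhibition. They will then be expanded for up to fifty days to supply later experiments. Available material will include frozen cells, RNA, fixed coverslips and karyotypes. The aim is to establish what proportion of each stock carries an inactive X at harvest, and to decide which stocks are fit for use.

**Culture condition.** Stocks will be expanded in E8, the decision with the greatest bearing on the outcome. XAF (XAV939, Activin A and FGF2) would continue Wnt inhibition, but it does not preserve silencing. XIST can be gone after about seven weeks in XAF, whereas it tends to persist in E8. The reason is unknown and cannot be assigned to XAV939, because the media differ in many ways.

**Procedure.**

1. When capacitation ends, we will bank cells and take baseline RNA and coverslips.
2. Cultures will be fed daily with E8 on Geltrex in 5% oxygen. Passaging will use 0.5 mM EDTA or TrypLE, with 10 µM ROCK inhibitor for 24 hours. Whether these handling details affect erosion is unknown.
3. Every few passages, XIST qPCR will be compared with baseline. This serves only as a warning signal, since naïve cells express XIST too.
4. At baseline, three weeks and harvest, we will combine H3K27me3 immunostaining with XIST and XACT RNA-FISH.
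5. Nuclei with overlapping XIST and H3K27me3 domains will count as having an inactive X, even with biallelic XACT, which can outlast inactivation. Nuclei lacking both domains and showing biallelic XACT will count as eroded.
6. The primary outcome will be eroded nuclei divided by all scored nuclei. Bulk XACT will not be used, because it can fall as erosion spreads. A normal karyotype will not count as evidence of silencing.
7. We will harvest as early as possible and replace stocks from the bank if erosion keeps rising, since E8 cannot repair it.

**Limits.** The preference for E8 rests on thin evidence from one line, with only bulk XIST supporting the late time point. We will therefore divide one capacitated batch between the media and follow both eroded fractions. Dosage experiments will require nascent RNA-FISH or single-cell allelic expression, without assuming random inactivation. Stocks will not be supplied for work requiring intact imprints, most of which resetting erases.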